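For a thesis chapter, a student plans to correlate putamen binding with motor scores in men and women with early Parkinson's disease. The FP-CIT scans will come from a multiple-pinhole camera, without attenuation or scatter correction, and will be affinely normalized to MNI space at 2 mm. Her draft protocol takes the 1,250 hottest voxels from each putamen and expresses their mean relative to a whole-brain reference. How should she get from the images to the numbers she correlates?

Begin with the registration. If A maps native to template millimeters, without voxel-size scaling, every volume is multiplied by DET = |det(A[:3,:3])|. The template's size is fixed, so DET varies inversely with intracranial volume, V.

Now suppose that striatal volume grows only as V^0.4. Its volume after registration would be proportional to

V^0.4 × DET ∝ DET^−0.4 × DET = DET^0.6.

On that assumption, 1,250 voxels would cover a smaller, hotter share of the putamen in a small head. Holding the share constant would require

N = round(1,250 × DET^0.6).

This geometry is only a possible explanation of the head-size trend. The trend itself is established, as fixed counts do give smaller heads higher ratios, and using N removes just over half of the slope on images like hers. Left alone, it would mix head size into a variable meant to represent transporter loss, and could blur or distort the correlation.

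She should therefore average the N hottest voxels in each generous putamen mask, calculate (mean / reference uptake) − 1, and correlate the lower side's value with the motor scores.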